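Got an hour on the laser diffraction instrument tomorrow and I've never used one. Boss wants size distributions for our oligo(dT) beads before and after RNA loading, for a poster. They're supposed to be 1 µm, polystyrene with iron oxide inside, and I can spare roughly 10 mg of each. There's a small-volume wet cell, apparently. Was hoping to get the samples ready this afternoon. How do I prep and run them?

Prepare the beads today, but load the RNA tomorrow, shortly before your slot. Ten milligrams of each should be plenty, as a run typically takes 2 mg or less. Wash both lots into binding buffer at about 5 mg/mL and refrigerate them without freezing. Filter a litre or two of the same RNase-free buffer and leave it at room temperature to degas. Use it for both measurements, because water can elute the RNA and can clump loaded beads within minutes, even with stirring.

Ask the instrument's owner today about the cell volume, salt compatibility and stirrer. Some small cells use a magnetic stir bar, which will collect your beads. If so, remove it and mix by pipette, since 1 µm beads settle slowly. Also ask for help setting up Mie analysis. Use the supplier's optical values if available, or start with a refractive index of 1.6 to 1.7, absorption of 0.1 and 1.34 for the buffer. You can recalculate afterwards.

Beads can clump overnight, so tomorrow, before loading, briefly probe-sonicate both lots at low power and check under a microscope that they're mostly single. Mock-load the control alongside the RNA sample, confirm binding by the drop in supernatant A260, and run the control first. Fill the cell, align, take a background, and add well-mixed beads dropwise to about 5 to 8% obscuration. Stir gently enough to avoid bubbles and take five ten-second measurements. Rinse until the background recovers, and aim for three separate aliquots per sample, or two if time is tight. Mix both samples identically and skip sonication after loading, as it can shear RNA and break up the clumps you want to measure.

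Expect a main peak near 1 µm in both, because the RNA layer is too thin to resolve reliably. Any real difference will mostly be aggregation, so warn your boss that matching curves are a good result. Loaded beads tend to stay single in high-salt buffer with SDS. That's less certain without detergent, so remeasure one loaded aliquot after five minutes to check for drift. A shoulder at a few microns suggests clumps, which a microscope will confirm, while erratic peaks around 100 µm are usually bubbles.

For the poster, overlay the volume distributions and report D10, D50 and D90 with the buffer, time since loading and optical values. Save ten minutes to export the data and flush the salt out with water.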